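Partial overlap with caveolae needs confirmation

In super-resolution STED images of fixed, unroofed fibroblast membranes, proteins with different distributions can overlap a similar share of caveolae. Tagged EHBP1 overlaps about a fifth of caveolin1 spots, and correlative electron microscopy places it mainly at highly curved caveolae. At least one overexpressed dynamin2 mutant overlaps nearly as many, yet in correlative images it is weak or missing at caveolae and strong at clathrin sites. By comparison, wild-type dynamin2 overlaps about a tenth, and the coat protein cavin1 nearly all.

It is tempting to read partial overlap as binding to a subset of caveolae. Doing so risks building a project around a protein that barely accumulates there.

Caveolae reportedly often lie beside clathrin structures, so signal from those neighbors could be counted as caveolar. This explanation is unproven. The overlap could instead be chance coincidence with an abundant protein, or partly real but sparse binding.

By default, stain clathrin as a third color alongside your candidate and caveolin1, and score caveolae individually. Thermo Fisher's anti-clathrin heavy chain antibody MA1-065 at 1:2000 is a workable recipe. The third color shows whether your candidate sits at clathrin sites, but is not known to score caveolae more accurately than two colors.

As a check, pick several hundred caveolae far from clathrin across several cells, trying 150 nm between edges as a first cutoff. Compare their overlap with that of same-sized, caveola-free membrane patches equally far from clathrin. If the caveolae clearly score higher, neither neighboring clathrin nor chance accounts for the excess, so go on to confirm it. If they do not, report no detectable association away from clathrin, and treat overlap near clathrin as unresolved.

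A workable way to confirm is to stain the endogenous protein and correlate STED with platinum replica electron microscopy, which identifies caveolae by structure. This takes replica preparation and image alignment, and it can still miss transient or sparse binding.

Endogenous dynamin also shows no substantial presence at fibroblast caveolae, and dynamin2 is similarly scarce at caveolae in some human cancer cell lines. This applies to the bottom membranes of fixed cells. For other clathrin-associated proteins, top membranes, tissues or living cells, do not assume the same percentages, and run your own comparison.

When overlap is partial, call your protein caveolar only after endogenous staining and correlative imaging support it.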